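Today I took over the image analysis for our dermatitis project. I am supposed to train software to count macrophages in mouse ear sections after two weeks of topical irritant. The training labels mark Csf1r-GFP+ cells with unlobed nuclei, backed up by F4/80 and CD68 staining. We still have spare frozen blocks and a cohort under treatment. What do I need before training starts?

The labels need checking first, since the software will learn their mistakes. All four criteria can also fit Ly6G+ cells that are unlikely to descend from monocytes, and those can arrive late, so two weeks proves nothing. I'll costain spare sections with 1A8 for Ly6G and run Ly6G/Ly6C flow on fresh ears, ideally adding separate CX3CR1 reporter animals. Any Ly6G+ cells get their own class. This overlap comes from viral infection, and I don't know whether irritants produce it. If hardly anything stains for Ly6G, I can keep our labels.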